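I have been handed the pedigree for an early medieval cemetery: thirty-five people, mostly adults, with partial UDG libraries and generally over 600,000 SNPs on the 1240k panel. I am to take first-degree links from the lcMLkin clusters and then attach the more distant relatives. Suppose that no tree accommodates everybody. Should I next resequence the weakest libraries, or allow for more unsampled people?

Both options hold the first links fixed, although each comes from just one fitted value. When a structure is built on classifications presumed safe, a mistake among them shows up as strain elsewhere, and the poorest data get the blame.

My fixed links depend on k0, the share of the genome with no allele identical by descent. lcMLkin can inflate this enough to seat a parent and child among full siblings, even at our coverage. Genotype errors can imitate unshared DNA, but the cause isn't established. With two generations merged, a woman's sister would be expected to be first-degree to that woman's child. I could invent several missing relatives trying to repair the surrounding branches.

So the first-degree links come first, and I won't wait for the tree to fail, since a pair with few relatives might cause no conflict. I'll impute everyone above about 500,000 SNPs separately in GLIMPSE, run ancIBD, and plot the count of segments over 12 cM against their total length. Near-complete sharing in few pieces indicates parent and child. I'll also look for a windowed mismatch rate that stays at three quarters of the unrelated value throughout. Where both contradict k0, I'll follow them. Where they disagree with each other, the type stays unresolved.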